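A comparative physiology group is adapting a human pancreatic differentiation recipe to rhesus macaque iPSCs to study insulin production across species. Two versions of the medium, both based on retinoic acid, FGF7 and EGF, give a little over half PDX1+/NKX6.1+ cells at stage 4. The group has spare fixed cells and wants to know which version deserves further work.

Start with what the cytometer counts. Any cell containing both proteins enters the double-positive gate, whatever else it expresses. In human cultures lacking BMP inhibition, that can include cells with an intestinal program, marked by CDX2 and associated with poor endocrine yield.

The double-positive count is therefore D = P + T, where P cells lack CDX2 and T cells are triple-positive. Equal values of D can conceal very different mixtures. Total CDX2 cannot separate them, because it counts T + O, where O represents CDX2+ cells outside the gate, which productive cultures also contain.

It follows that all three markers must be stained together. Set the CDX2 gate using definitive endoderm, calculate f = T/D, and favor high D with low f. If f is high, test 50 ng/mL Noggin across stages 2–4.

Nothing in this arithmetic makes P cells competent. LDN193189 confined to stage 2 can reduce f without improving endocrine differentiation. The human evidence is thin and may not transfer to macaques, so induce all candidates identically and choose by C-peptide+/NKX6.1+ yield.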